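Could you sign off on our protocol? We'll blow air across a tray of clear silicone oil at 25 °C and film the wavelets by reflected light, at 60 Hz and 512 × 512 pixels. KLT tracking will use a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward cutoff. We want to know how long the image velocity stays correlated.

What gives me pause is that your only landmarks are interchangeable and keep deforming. A tracker shown a small sample of such a texture can leap to another spot, probably because the wrong feature fits as well as the right one. Coarse pyramid levels would let it leap farther.

This happens on rippling water. For oil it is a suspicion, but your wavelets present similar ambiguity. Leaps would add erratic spikes to the velocities and weaken their correlation, so you would conclude that the motion is less persistent than it is.

Run a pilot first, borrowing the starting values for water: a much larger window of 129 × 129 pixels to span many wavelets, and a single level. Raise the cutoff to about 8 pixels, since a strict one may reject most of your trajectories. Process the same clip at widths of 65 and 31, play each set of tracks over the movie, and note the spikes and the surviving fraction. If I'm right, sudden leaps should be rarer at 129. Keep that width unless a smaller one is just as clean.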